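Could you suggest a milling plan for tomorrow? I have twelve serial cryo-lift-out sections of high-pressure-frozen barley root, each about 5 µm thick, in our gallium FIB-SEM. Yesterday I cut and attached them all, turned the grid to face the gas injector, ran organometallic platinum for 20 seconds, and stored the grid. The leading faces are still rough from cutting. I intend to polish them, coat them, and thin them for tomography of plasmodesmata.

Go ahead in the order you propose. Polishing and then coating falls short when a section's top is bare, as it is straight after cutting. The beam probably carries the irregularities of that surface down into the face, leaving grooves that spoil the coating and cause curtains. Your platinum went on after all twelve sections were cut and attached, with their tops facing the injector. The surface the beam will enter is already protected, so you need no extra deposition.

Set the grid perpendicular to the ion beam and polish each face with a cleaning cross-section at 30 kV and 1 nA, with a depth setting of about 4 µm. Once the faces look smooth, return to about 10° and coat them for about 60 seconds. Thin at decreasing currents, finishing at 150–200 nm with 50 pA and 0.4–0.8° of overtilt.

Results with this preparation vary between labs, so check your first lamella by cryo-TEM for an unbroken platinum band and few streaks.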